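In budding yeast starved in acetate, the exocytic v-SNAREs Snc1 and Snc2 are not interchangeable reporters at low expression. GFP-Snc1, the usual choice, quickly turns diffuse in nearly every cell, while GFP-Snc2 stays bright on a few enlarged puncta. Imaging only Snc1 would wrongly suggest that hardly any compartments carry a v-SNARE. Tag Snc2.

The cause of the difference is unknown. GFP-Snc1 is already fainter and mostly diffuse during growth, and tandem GFP does not help. Sorting, abundance, degradation or sensitivity to tagging could be responsible, so a diffuse signal does not show that native Snc1 is absent or inactive. Likewise, GFP-Snc2 reports only on Snc2.

1. Tag Snc2 at its N-terminus with one GFP, integrated at its own locus under a low-expression promoter.
2. Mark the trans-Golgi network with an integral membrane protein. Tlg2 tagged at its N-terminus and Drs2 tagged at its C-terminus are both workable, though not shown to be better than peripheral markers. Validate a peripheral marker such as Sec7 in starved cells before trusting it.
3. Confirm that your two labels overlap in starved cells. Try GFP-Snc2 with Drs2-3xmCherry first, because mCherry-Snc2 is dim. GFP-Tlg2 with mCherry-Snc2 is a workable fallback.
4. Image growing cells. Expect Snc2 mainly on internal structures and large-bud necks, and about five trans-Golgi puncta per cell.
5. Transfer cells to 2% potassium acetate, and image within the first 45 minutes and during the last 30 minutes of starvation. Expect about two enlarged Drs2 foci per cell, declining with time, and none in roughly a tenth of cells.
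6. Score the fraction of cells with foci in each channel before measuring overlap. Expect the correlation of Tlg2 with Snc2 or Drs2 to go from weak in growth to strong in starvation.

This holds for BY4741-derived cells with N-terminal SNARE fusions under the SED5 promoter, over roughly the first two hours of starvation. Snc1 remains useful for established recycling assays in growing cells, where overexpressed constructs label the bud membrane brightly. That is not a like-for-like comparison with the faint integrated reporter, because the constructs and conditions differ as well as expression.

If you use another strain, promoter or stress, image matched GFP-Snc1 and GFP-Snc2 strains with identical settings before and during the stress, and count cells with foci. If neither keeps foci, check fusion levels by immunoblot before concluding that the compartment is gone.

By default, follow starved cells with GFP-Snc2 and an integral trans-Golgi marker.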